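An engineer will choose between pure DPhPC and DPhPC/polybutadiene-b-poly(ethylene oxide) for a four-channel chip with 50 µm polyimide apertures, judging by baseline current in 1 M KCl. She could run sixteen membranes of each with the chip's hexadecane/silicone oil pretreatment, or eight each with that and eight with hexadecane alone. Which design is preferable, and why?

Model answer: The first design ranks different materials at one default setting, and so may hide what either can do elsewhere. Two plasmids that tie for protein yield in fish egg cytoplasm, for example, differ greatly when injected into yolk. Here the default is the oil, and it could get a serviceable hybrid rejected.

The second design is preferable. On PTFE, a short-chain hybrid reportedly leaks with hexadecane/silicone oil but seals with hexadecane alone, while DPhPC tolerates either. On polyimide in stronger salt, that is a suspicion requiring a test. She should apply 4% v/v hexadecane in pentane to silicone-free chips, use the mixture on separate chips, and measure leak and capacitance without pores. If only the hybrid with silicone conducts excessively, she should make her choice from the hexadecane-only results.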